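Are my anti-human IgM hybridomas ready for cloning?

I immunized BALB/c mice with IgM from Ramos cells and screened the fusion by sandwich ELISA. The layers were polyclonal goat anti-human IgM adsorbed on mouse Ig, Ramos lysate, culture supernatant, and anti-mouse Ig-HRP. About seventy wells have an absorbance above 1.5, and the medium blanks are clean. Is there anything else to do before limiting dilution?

Repeat the screen with protein G-HRP alongside your present conjugate, using F(ab')2 capture antibody because protein G binds whole goat IgG. Despite adsorption, your coat may catch mouse IgM, so a high absorbance might show only that a well makes IgM. Protein G ignores both human and mouse IgM.

Clone the wells that need lysate and react with both detectors. Isotype the others before discarding any, as protein G can miss weak IgG. Evidence on how many antisera do this is sparse, so try irrelevant mouse IgM without lysate in your original assay.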